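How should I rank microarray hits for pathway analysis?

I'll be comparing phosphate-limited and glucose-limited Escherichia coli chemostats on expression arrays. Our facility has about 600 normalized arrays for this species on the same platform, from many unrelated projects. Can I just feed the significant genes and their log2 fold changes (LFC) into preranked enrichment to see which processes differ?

Run that, but also check whether your biggest movers are genes that move a lot anyway. In E. coli RNA-seq, generally variable genes show larger fold changes. The resulting tilt toward variable pathways is established in Mycobacterium tuberculosis RNA-seq, so applying the idea to your arrays is an extension you'll have to test.

Using the facility's log2 intensities, fit per-gene standard deviation against mean by LOESS (span 0.7, degree 1). Add the average fitted value to each residual to get a plasticity estimate, TP. Among your genes with adjusted P < 0.05, compute Spearman's correlation between TP and |LFC|.

If it's positive, fit log10|LFC| against log10(TP) for up and down genes separately (span 0.5, degree 1). Rank by sign(LFC) × (10^e + 10^m), where e is the residual and m the direction's mean prediction, and repeat the enrichment.

This second list isn't known to be closer to the truth. New hits need independent evidence, and vanished hits may still matter. Show both lists if you find the correlation, and otherwise stay with LFC.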